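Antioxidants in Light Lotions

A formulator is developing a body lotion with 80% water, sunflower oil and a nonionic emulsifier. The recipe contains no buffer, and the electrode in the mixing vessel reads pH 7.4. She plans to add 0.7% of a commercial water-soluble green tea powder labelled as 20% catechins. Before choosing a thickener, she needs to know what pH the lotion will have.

Base the estimate on the whole powder. Catechins, with pKa values near 8, suggest pH 6 to 7, but this can be two or more units too high. The other 80% of the powder may include acid, possibly added to keep the catechins stable.

Divide dose by water fraction: 7 g/kg divided by 0.80 gives about 9 g/L. At that strength, provisionally allow for a pH a little above 4. Evidence for this figure is thin and brands differ, so dissolve the actual lot in the process water and measure it before choosing the thickener.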